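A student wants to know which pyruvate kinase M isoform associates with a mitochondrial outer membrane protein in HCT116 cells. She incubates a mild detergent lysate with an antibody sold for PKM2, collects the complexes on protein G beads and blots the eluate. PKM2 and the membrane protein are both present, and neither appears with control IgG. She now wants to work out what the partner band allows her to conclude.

Repeat the pulldown in PKM2-knockout lysate, probing input, IgG and IP lanes from both genotypes for PKM1, PKM2 and the partner. The reason follows from how partner reaches the beads:

Partner recovered = background + partner on complexes captured through PKM2 + partner on complexes captured through PKM1.

IgG estimates only the first term. Crediting the remainder to PKM2 assumes that the third is zero. Western blot selectivity cannot guarantee this, because the antibody meets folded protein during precipitation.

Blotting a duplicate membrane with a selective PKM1 antibody reveals whether PKM1 is on the beads, where it may be concentrated from an undetectable input. In wild-type lysate, however, it could have arrived in mixed oligomers. Knockout removes the second term entirely, whereas knockdown only shrinks it.

Thus, if partner and PKM1 vanish from the knockout IP while remaining in its input, recovery requires PKM2. If both exceed IgG, the antibody cross-reacts, and the assignment awaits a knockout-validated antibody or separate tagged pulldowns.

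Do not subtract knockout from wild type to obtain PKM2's share. Knockout can raise PKM1 and enlarge the third term, so compare the inputs and interpret qualitatively.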